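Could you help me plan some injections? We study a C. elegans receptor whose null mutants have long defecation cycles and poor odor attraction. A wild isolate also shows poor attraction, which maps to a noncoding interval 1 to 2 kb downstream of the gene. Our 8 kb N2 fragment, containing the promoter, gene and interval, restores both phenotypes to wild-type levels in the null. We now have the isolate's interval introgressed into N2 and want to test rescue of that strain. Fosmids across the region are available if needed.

Your 8 kb fragment already restores both phenotypes in the null, including the behavior you mapped. Use that fragment.

A variant outside a gene, or a compact transgene that corrects only some defects, can signal dependence on distant DNA. In those cases it pays to begin with overlapping fosmids extending tens of kilobases each way. Here you have direct evidence that the short piece supplies enough for rescue from an array. Fosmids would add work and bring in other genes.

1. Confirm that the introgression strain differs from N2 under your assay conditions. If you have not already done so, check an independent receptor allele and test complementation between the introgression and the null, with N2 crosses for comparison.
2. Verify your fragment preparation and inject it into the introgression strain with a fluorescent marker. Use the concentration and carrier that worked in the null.
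3. Make marker-only lines in the same background, because a marker can affect behavior.
4. Establish at least three independent lines for each mixture.
5. Run at least three attraction assays per line on separate days, using animals matched for age and feeding. Include N2, the uninjected introgression strain, the null and an existing rescued null line. Count fluorescent animals and their nonfluorescent siblings separately.
6. Score defecation as its own outcome, which will also help reveal unwanted effects of extra copies.
7. Conclude that the fragment rescues if attraction consistently moves toward N2 levels in its carriers and stays poor in marker-only lines.

Rescue would support the idea that the isolate's allele provides too little receptor activity. It would not identify the causal base, since arrays contain many copies and can mask differences in expression. For that, exchange the candidate variants at the native locus. If the new lines fail while the rescued null behaves normally, check array expression and other genes within the introgression first.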